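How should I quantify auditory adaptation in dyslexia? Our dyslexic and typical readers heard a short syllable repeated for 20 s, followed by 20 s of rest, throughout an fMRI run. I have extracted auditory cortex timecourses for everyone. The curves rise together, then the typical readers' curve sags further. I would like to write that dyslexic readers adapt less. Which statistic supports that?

**Accepted answer:** The sag alone cannot support it. A negative tail follows each syllable's BOLD response, and those tails pile up during the block. In a linear model, the plateau follows each event's net area. One second at 1 plus three at −0.20 gives 0.40. Soften the tail to −0.14 and you get 0.58, a plateau about 45% higher, with nearly the same onset and no adaptation anywhere.

1. Calculate percent change from a recovered baseline at −4 to 0 s.
2. Take each reader's means at 4–6 s (transient), 12–20 s (sustained) and 26–30 s (offset), confirming the windows on pooled data.
3. Test group differences in each, and in sustained minus transient.
4. Most importantly, if offsets might differ, retest the sustained gap in subgroups matched on offset.

If dyslexic readers dip less after the block, accumulated undershoot is a competing explanation. Your sentence gains support if the gap survives and confidence intervals show comparable transients and offsets. Both mechanisms can coexist, and matching can hide real adaptation differences linked to the undershoot.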